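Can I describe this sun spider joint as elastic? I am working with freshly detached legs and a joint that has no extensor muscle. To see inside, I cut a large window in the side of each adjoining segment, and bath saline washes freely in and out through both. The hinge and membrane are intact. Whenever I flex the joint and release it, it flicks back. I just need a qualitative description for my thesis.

Yes, that supports elastic recoil. The time to doubt it is when a severed leg still encloses its hemolymph, as can happen with a strongly constricted coxa. Flexing such a leg raises its internal pressure, which can imitate a spring. Your windows connect both sides of the joint to the bath, so there is no enclosed fluid to push it open. Go ahead and write that the joint extends elastically in this preparation, giving the bend angle and return time and mentioning the windows.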